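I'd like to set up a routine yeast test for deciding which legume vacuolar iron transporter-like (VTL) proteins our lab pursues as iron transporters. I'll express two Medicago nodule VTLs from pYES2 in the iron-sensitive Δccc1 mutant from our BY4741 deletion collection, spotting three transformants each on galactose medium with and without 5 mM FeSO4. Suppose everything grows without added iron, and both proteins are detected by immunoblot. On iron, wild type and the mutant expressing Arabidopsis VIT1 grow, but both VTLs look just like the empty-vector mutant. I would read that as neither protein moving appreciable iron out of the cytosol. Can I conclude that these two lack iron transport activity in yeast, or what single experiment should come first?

A spot on 5 mM iron tells me whether cells have been protected enough to grow at that one dose, in that one strain. It is a threshold reading, so I need to ask whether real transport could fall below it.

Growth without added iron argues against gross toxicity from expression. The blots exclude absent protein, and three transformants make a bad clone unlikely. VIT1 shows that induction works and that the mutant can be rescued by an effective vacuolar transporter. It doesn't show that a weaker one would register.

Could these VTLs be active but weaker here? Nodule proteins may normally work at symbiosome or other membranes, so only a fraction might reach the yeast vacuole, and a blot wouldn't reveal that. They could remove appreciable iron and still look like empty vector if 5 mM lies far above the mutant's tolerance. Imaging might explain a failure, but wouldn't test transport.

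Lower doses would address that margin, though the host also sets it. BY4741 carries the S288C defect in HAP1 and is prone to mitochondrial instability, both of which bear on iron use and oxidative stress. Modest transport might give no growth benefit there yet rescue another background. I have nothing that excludes this, and a routine screen would repeat the false negative for every similar candidate.

So I can conclude only that neither protein rescues this strain at 5 mM. I'll first run one spotting experiment across roughly 1 to 7.5 mM FeSO4, comparing our mutant with a W303-derived Δccc1 strain, such as one in DY150, each with its own wild type, empty vector and VIT1. Reproducible growth beyond empty vector in either background would justify pursuing that VTL, while another negative would leave its transport activity unresolved.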